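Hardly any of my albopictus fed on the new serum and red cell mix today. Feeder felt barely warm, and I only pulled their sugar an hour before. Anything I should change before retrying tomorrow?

The cool feeder is the likeliest problem, with the short starvation close behind, so fix both tomorrow. Let the feeder warm up for 15 to 20 minutes, prewarm the meal to 37°C, and check for 36 to 37°C at the membrane itself. A water bath often needs to be set a degree or two higher to cover losses in the tubing. If it stays cool, look for an airlock, poor flow or a loose heating unit.

Pull the sugar this evening to give them 16 to 24 hours without it, leaving water until a few hours before the feed. Mated females about five to ten days old usually feed best.

The mix may also need a feeding stimulant, since washed or stored cells and serum can be short of the ATP that triggers engorgement. Use 40 to 50% red cells and add ATP to 1 mM just before feeding, from a neutralized frozen stock. Make it up fresh, and swirl it occasionally because the cells settle.

Albopictus can be fussy on membranes, so stretch the Parafilm thin, rub it on your forearm or a worn sock, and breathe into the cage to get them going. Offer the meal for 30 to 45 minutes, away from drafts, early or late in their light period.

Watch the first ten minutes to see what still needs fixing. If few land, the trouble is heat, odor or hunger. If they probe without getting through, try a thinner Parafilm or switch to collagen or sausage casing. If they pierce it but leave without filling, suspect the meal.

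If you can, give a cup of 20 females a blood you know they take, at the same time. Good feeding there alone points to the new mix, and you can use that blood while you adjust the recipe. If both groups feed poorly, return the sugar for a day and retry with a different membrane.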